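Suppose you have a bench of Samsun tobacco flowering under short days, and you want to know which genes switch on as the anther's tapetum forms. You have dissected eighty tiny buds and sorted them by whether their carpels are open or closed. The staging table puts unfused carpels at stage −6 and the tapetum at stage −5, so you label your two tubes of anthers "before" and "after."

Now, what is really in that first tube? Probably plenty of tapetum. A table gives every stage one row, but stages differ in duration, and carpel closure stretches across more than one. Under short days, expect the inner tapetum about two days ahead of fusion. The outer tapetum arrives around the time the tips join. Your comparison could miss the very beginning you wanted.

So, before extracting anything, section a fresh series of buds. Ask three separate questions of each. Have the carpel epidermises actually merged? Is there an inner tapetum? Is there an outer one? Measure the pistil too, on the sections if it is under 3 mm, and plot all three answers against that length.

As a rough guide, the inner tapetum is evident a little beyond half a millimeter, while fusion comes at about twice that length. Those figures rest on limited material from one cultivar, so trust your own plot. Then refill your tubes using pistil lengths on either side of the inner tapetum's appearance.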